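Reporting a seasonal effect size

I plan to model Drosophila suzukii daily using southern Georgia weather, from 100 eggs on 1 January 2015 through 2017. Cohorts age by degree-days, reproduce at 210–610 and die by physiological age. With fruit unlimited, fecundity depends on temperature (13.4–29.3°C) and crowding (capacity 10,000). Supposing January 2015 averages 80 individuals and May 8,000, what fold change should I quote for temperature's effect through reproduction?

Let's write 8,000 over 80 on the board, which gives 100, and ask what that ratio needs in order to measure a temperature effect. Seasonal comparisons suit established populations, whose numbers reflect recent conditions and whose starting state has been forgotten. Attributing the ratio to reproduction also assumes that both months contain adults able to respond to temperature.

Our January population has neither property. We begin with 100 eggs, which need 210 degree-days before they reproduce. At a rough 3 to 6 degree-days a day in a southern Georgia winter, that takes five to ten weeks. So essentially nobody lays in January, whatever the fecundity curve says, and our 80 individuals are just what remains of the seed. Had we started with 1,000 eggs, January would average about 800, while May would still be held near the crowding limit. The same temperatures would then give us roughly tenfold.

Now we look at the numerator. At 8,000 against a capacity of 10,000, May is probably strongly shaped by crowding, perhaps with some oscillation as synchronised cohorts mature. Raising the capacity would raise that number without altering the temperature response. These influences would need to be small beside a hundredfold change for us to ignore them, but they largely set both ends of the ratio. Even with temperature-independent fecundity, we would expect the eggs to mature and the population to climb towards capacity.

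So we should quote no fold change for temperature's effect from these numbers. The hundredfold rise describes growth from our chosen seed. We should discard 2015, check that later years are insensitive to the starting population, and compare the full model with a run in which only fecundity's temperature factor is held at a stated reference value. The ratio between those runs in matching months of 2016 and 2017 is the effect we can report.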